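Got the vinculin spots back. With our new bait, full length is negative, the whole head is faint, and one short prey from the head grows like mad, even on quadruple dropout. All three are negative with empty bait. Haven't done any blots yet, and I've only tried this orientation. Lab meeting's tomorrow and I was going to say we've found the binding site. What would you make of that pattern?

It looks like a real interaction with a site that is masked in the longer proteins, but tomorrow I'd call it a candidate binding region. Full-length vinculin is held shut by its tail, so that negative is expected even for true partners. What needs explaining is why the short prey beats the whole head.

- The site may be more accessible in the fragment. This is my best bet, particularly if it contains D1 (roughly residues 1 to 258), which binds helices from talin and α-actinin.
- The short prey may simply be better expressed or enter the nucleus more easily. A tag blot of all three will address expression.
- The fragment may be sticky. Cutting through a helical bundle exposes hydrophobic surfaces, and empty bait doesn't control for that, so test two unrelated baits. If they grow too, reclone with complete bundles.

Before the meeting, map the fragment's ends onto the vinculin structure, since an intact domain is much more convincing than half a bundle. Also check that you have the new bait with empty prey, although the negative full-length spot already argues against autoactivation.

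Afterwards, I'd do the blot and unrelated baits first, spotting dilutions on -His with 0, 5 and 25 mM 3AT and using a talin vinculin-binding helix as a positive control for D1. Swap orientation too, though a negative there wouldn't rule out binding. To test masking by the tail, use full-length vinculin with the opening T12 mutations. If your fragment is D1, try A50I, which weakens binding of talin-like helices, and look for an amphipathic helix in your bait. A pull-down with purified proteins, lost with a point mutation, would justify calling it the site.

For the slide, I'd say: "A short region of the vinculin head is sufficient for a strong two-hybrid signal. Weaker signals from longer constructs are consistent with masking, and expression and specificity controls are next."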